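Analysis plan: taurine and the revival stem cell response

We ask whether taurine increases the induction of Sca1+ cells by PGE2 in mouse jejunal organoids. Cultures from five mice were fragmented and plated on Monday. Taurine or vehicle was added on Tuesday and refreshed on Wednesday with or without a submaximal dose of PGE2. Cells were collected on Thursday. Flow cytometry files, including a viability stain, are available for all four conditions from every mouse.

Design check. An enhancer can be missed when organoids are left for three days before treatment. Their spontaneous YAP activity fades after about 72 hours, leaving little for a YAP-sustaining compound to act on, even though PGE2 alone still works. Here taurine went in one day after plating, and both treatments fell within that period. The concern does not apply, and the standard factorial analysis will proceed.

Outcome. We will measure the Sca1+ percentage among live single cells, using the same gates across conditions. The dead cell fraction will be reported separately.

Estimate. For each mouse, we will average technical wells and calculate (taurine with PGE2 − PGE2 alone) − (taurine alone − vehicle). We will report all five values, their mean, and a 95% t interval with four degrees of freedom.

Interpretation. An interval wholly above zero will support a more than additive effect, to be confirmed by Clu expression. Otherwise, provided PGE2 induced Sca1, we will report no detected enhancement at this concentration and state how large an effect the interval allows.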